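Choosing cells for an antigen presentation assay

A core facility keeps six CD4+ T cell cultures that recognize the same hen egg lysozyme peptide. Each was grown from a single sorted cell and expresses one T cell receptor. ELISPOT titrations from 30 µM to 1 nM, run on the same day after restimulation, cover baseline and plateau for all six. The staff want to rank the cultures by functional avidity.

Midpoints can mislead when a culture is a mixture of clones. In that case, a small high-avidity subset may respond at very low doses with little effect on the EC50, and finding it calls for picomolar dilutions and a comparison of the last positive doses. Here, however, every culture descends from one cell and carries one receptor. There is no minority clone to overlook, and EC50 is the appropriate measure.

Subtract the mean no-peptide count and fit each titration to R = Rmax × C^h/(C^h + EC50^h), where R is the net spot count, Rmax is the plateau, C is peptide concentration and h is the slope. The existing doses already define both ends of each curve, so further dilution is unnecessary. Inspect the fits as usual, and rank the cultures with the lowest EC50 indicating the highest functional avidity.

Repeat the titrations independently, keeping the interval since restimulation constant, because activation state affects sensitivity. Average the log EC50 values and report confidence intervals. Cultures that differ by less than the variation between runs can be chosen on practical grounds, such as ease of growth.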